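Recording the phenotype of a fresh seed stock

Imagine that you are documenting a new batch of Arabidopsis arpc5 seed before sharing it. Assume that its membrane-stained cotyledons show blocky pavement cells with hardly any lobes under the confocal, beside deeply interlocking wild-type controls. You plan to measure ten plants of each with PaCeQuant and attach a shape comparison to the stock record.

1. Check which kind of comparison you have. We add hand tracing when a line seems to match wild type, because a mutant that is more lobed by semi-manual measurement can overlap controls in a PCA of PaCeQuant features. These cells have hardly any lobes, and automated analysis readily shows a loss that large, even in enlarged cells.

2. Segment all twenty plants' images with identical settings, so that processing is the same for stock and control. Give the outlines the usual quick inspection for poor focus or staining.

3. Save area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Both ratios generally rise as lobes disappear, making them suitable summaries of this phenotype.

4. Average within each plant, since neighboring cells are not independent samples.

5. Compare each measure between genotypes and give its confidence interval. This tells the recipient what differs and by how much, which a PCA alone would not.

6. File the automated results with the stock record, and skip manual remeasurement.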